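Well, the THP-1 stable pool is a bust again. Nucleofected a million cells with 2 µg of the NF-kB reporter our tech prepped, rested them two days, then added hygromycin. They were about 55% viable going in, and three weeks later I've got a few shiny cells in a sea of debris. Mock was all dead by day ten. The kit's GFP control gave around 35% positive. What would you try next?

I'd switch to a lentiviral reporter. THP-1 cells integrate plasmid poorly and react badly to cytosolic DNA, so you probably had too few founders to recover.

Spin cells with virus at about 800 g for 60 to 90 minutes in 4 to 8 µg/mL polybrene, then change the medium. Select after 72 hours, typically with 0.5 to 1 µg/mL puromycin if that's your marker. If you don't need your own construct, buying an NF-kB THP-1 line is quicker still.

If you stay with plasmid, I'd address these in order:

1. Increase the founders. Linearize in the backbone and pool five or more reactions at 0.5 to 1 µg each.
2. Check the prep, since endotoxin activates these cells and the kit's GFP doesn't test your DNA. Compare day-two viability with the current prep, an endotoxin-free prep, kit GFP and no DNA. If only the current prep does badly, replace it.
3. Select more gently. Wait for viability above 80%, then use the lowest hygromycin dose that kills the mock in 10 to 14 days. Keep survivors near 300,000 per mL in 20% serum with some conditioned medium.

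Meanwhile, spin those shiny cells gently and give them two weeks in a round-bottom 96-well without drug. Reselect anything that grows and test it with TNF, because resistance doesn't guarantee an intact reporter.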